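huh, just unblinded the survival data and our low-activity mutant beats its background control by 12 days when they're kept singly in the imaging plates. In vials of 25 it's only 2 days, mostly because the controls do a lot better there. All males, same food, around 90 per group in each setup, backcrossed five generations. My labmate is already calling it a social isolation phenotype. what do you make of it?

My first guess is that the plates are hard on your controls and the mutant escapes some of that harm. The gap changes mostly because the controls do, and moving to plates alters space, ventilation, food surface and lighting along with company, so it's too early to call it isolation.

I'd consider these explanations, in order:

1. The wells get too wet. If they're sealed, condensation builds up between changes and appears to kill some strains more readily, which can mimic a difference in ageing. Your more active controls may also fall or get stuck more often. Check the last images before death for droplets, trapped flies and damaged wings. Let the food surface dry before sealing and change plates every two to three days for both genotypes. Larger wells are unlikely to help.
2. The food dries or fouls, or the imager runs warm, and a sluggish fly copes better. Look for shrinking or slimy food, and measure the temperature at the plate. More food, more frequent changes or less illumination would address these.
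3. Isolation really does affect the genotypes differently. That's possible, but single males often live as long as grouped ones or longer, so your controls are going in a slightly surprising direction.

The quickest decisive experiment is to run both genotypes singly in ordinary vials, alongside groups of 25 and the plates. Use one cohort, around 90 flies per condition, with the same food batch and transfer schedule, and keep it blinded. If you normally leave plates longer, add a set changed every two to three days. If that shrinks the gap, or single controls do well in vials and the gap stays near two days, it's the plates. If the 12-day gap appears in single vials too, your labmate has a good case, which I'd follow up with a second allele or a rescue, since five backcrosses still leave linked background.

Meanwhile, look at the curves you already have. An excess of early control deaths would favour accidents, particularly if the most active controls in week one died first. A death rate that climbs as plates age and drops after each change also points to housing. Test the genotype by housing interaction directly, for example in a Cox model accounting for vial and plate. Ninety grouped flies is only about four vials, so that two-day estimate is loose, and I'd add vials next time.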